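When does a reagent pass its positive control and still mislead?

A seemingly floppy protein fragment can hold its partner through one strong motif and one weak one. After denaturing purification, the strong motif still binds while the weak one barely engages, possibly because local structure never recovers. Overall binding hides most of the damage.

Likewise, an isolated HIV envelope subunit captures familiar laboratory antibodies against one sugar site, yet often misses patients' antibodies against that site. These possibly prefer the assembled envelope or its native sugars. Each reduced preparation satisfies one binder while failing a more demanding one.

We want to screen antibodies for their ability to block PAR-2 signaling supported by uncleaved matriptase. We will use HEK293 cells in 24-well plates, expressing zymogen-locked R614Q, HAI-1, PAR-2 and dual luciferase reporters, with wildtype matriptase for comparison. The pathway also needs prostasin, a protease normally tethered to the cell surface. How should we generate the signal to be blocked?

One participant here could be supplied outside its native setting. That removes support which a robust interaction can spare but a marginal one may need. Soluble prostasin fits the pattern, though the mechanisms may differ.

| Role | Fragment | Envelope | This screen |
|---|---|---|---|
| Reduced reagent | Denatured preparation | Lone subunit | Soluble prostasin |
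| Still works | Strong motif | Familiar antibodies | Wildtype |
| Missed | Weak motif | Many patient antibodies | R614Q |
| Possibly lacking | Local fold | Assembly or sugars | Shared membrane |

A screen optimized on wildtype with soluble prostasin would have no R614Q signal to block, and the zymogen might be dismissed as a target. Yet R614Q signals about as well as wildtype when active, anchored prostasin is coexpressed.

Generate the signal by transfecting 100 ng of full-length prostasin plasmid per well, alongside 100 ng each of matriptase, HAI-1 and PAR-2 plasmids, plus the reporters. Add no prostasin protein. Before testing antibodies, confirm that R614Q signals, and that substituting inactive S238A prostasin or dead S805A matriptase brings the reading near background.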